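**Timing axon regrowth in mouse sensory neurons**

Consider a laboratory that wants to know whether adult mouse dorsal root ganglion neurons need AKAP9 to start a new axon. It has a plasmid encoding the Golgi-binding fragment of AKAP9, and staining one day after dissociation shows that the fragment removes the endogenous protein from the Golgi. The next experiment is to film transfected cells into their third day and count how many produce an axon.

A perturbation must leave cells healthy for the whole recording. In adult rat neurons, this fragment serves for readouts at 24–36 hours but reduces viability too much for prolonged filming. Dying cells then mimic blocked initiation, and survivors may be weak expressers.

For the long recording, use fluorescently marked CRISPR knockout. In rat neurons it acts quickly enough to lower AKAP9 by 48 hours and block initiation through 64 hours. That evidence is limited, so verify both depletion and survival in mouse.

Before plating, nucleofect membrane GFP and a BFP-marked Cas9 construct targeting mouse AKAP9, using 0.5–1 µg of each. Prepare non-targeting controls, and change the medium after two hours. Stain parallel dishes for AKAP9 and GM130 at 48 hours. Film every 10–20 minutes from 24 to 64 hours and score blind. For each animal, divide initiating neurons by viable, initially axonless neurons, reporting deaths separately.

Because knockout affects the whole cell, any claim about the Golgi pool still needs support from short fragment experiments.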